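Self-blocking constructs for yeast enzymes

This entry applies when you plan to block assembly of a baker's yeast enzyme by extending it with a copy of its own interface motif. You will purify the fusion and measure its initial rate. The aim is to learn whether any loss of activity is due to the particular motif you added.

1. Don't presume a point-mutant tail is inert. F404D breaks caspase-9's dimer interface, yet an F404D tail fully inhibits the full-length uncleavable enzyme on Apaf-1 apoptosomes.
2. Start with a scrambled motif, preserving composition and linker, because that design leaves the same caspase active.
3. Assay unfused, native-tail and scrambled-tail proteins together at equal concentrations, using your exact protein form, activator and buffer, since carryover to yeast enzymes is unproven.
4. Adopt the scramble when it matches unfused protein and the native tail inhibits.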